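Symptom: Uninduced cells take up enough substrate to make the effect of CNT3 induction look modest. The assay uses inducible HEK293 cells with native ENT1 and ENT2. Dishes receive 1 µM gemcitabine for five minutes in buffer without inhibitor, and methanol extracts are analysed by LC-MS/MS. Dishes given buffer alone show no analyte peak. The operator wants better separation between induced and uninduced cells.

The usual remedy is dipyridamole, whose flaw is that it can raise the control signal when the analyte is one that cells already contain. With unlabelled uridine this can shrink the induced/uninduced ratio, possibly by trapping the endogenous pool. Here the analyte is gemcitabine, which cells do not make, and the blanks are empty. Use the usual remedy. Add 5 µM dipyridamole to both groups to block entry through ENT1 and ENT2, and expect a wider ratio. Confirm it alongside no inhibitor and 50 nM NBMPR when fixing the protocol.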